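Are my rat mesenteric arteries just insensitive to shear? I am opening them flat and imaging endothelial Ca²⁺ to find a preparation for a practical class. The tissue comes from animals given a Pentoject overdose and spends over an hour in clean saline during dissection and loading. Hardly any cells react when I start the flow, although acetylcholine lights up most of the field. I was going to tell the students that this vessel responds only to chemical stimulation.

Calling the vessel insensitive could mean teaching a drug effect as normal physiology. In rat carotids, Pentoject can leave flow signalling almost silent after washing, with acetylcholine responses preserved. This is not established for mesenteric arteries, so test it directly.

First verify that saline really flows over the endothelium at the intended shear. Then take arteries from a few rats killed by your approved CO₂ procedure, apply the same agonist-free flow, and compare the percentages of responding cells. If responses appear, use CO₂ for the class. Put any replacement pentobarbital brand through the same comparison.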